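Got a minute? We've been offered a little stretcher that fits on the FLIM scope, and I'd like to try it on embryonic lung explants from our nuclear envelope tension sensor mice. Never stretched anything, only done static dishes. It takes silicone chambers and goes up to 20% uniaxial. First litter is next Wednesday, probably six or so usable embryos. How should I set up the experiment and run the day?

I'd treat Wednesday as a pilot to find out whether the explants stick and their nuclei actually deform. Attachment is the likeliest failure, since a loosely held lung just rides on the silicone.

Before then, rehearse with fluorescent beads on a chamber to measure real strain and focus drift, and check that your objective reaches through the membrane. Record an empty chamber for FLIM background, and practise attachment on spare tissue if you can.

- Plasma-treat the chambers and coat with fibronectin at about 20 to 50 µg/ml. If you can choose, use E12.5 lungs, which are still thin. Separate the lobes for spares, tracking which embryo each came from.
- Place them centrally in just enough DMEM/F12 with serum to hold them down, and leave them overnight in a humid incubator. That makes Thursday your imaging day, so book it now.
- Top up gently with warm, phenol-red-free medium containing HEPES, mount the chamber, take up the slack and allow 20 minutes at 37°C.
- Use the first explant to find where attachment fails. For the rest, take two baselines, then try 5%, 10% and release, ramping slowly and imaging about two minutes after each step. Allow roughly an hour per chamber.
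- Follow the same 10 to 20 nuclei near the membrane, pooling a few thousand photons per envelope. Measure nuclear shape and spacing, because tissue strain may be far below the dial setting.
- Run one chamber through the same timings unstretched, and stretch a force-insensitive sensor control if you have one. Truncated nuclear envelope controls can read longer than their sensors, for unclear reasons, so compare each construct with its own unstretched baseline. Count embryos as your replicates.

With the usual sensor design, look for a longer donor lifetime that recovers on release. Check the spread too, as stretch may only broaden it. Rho-kinase inhibition on spare lobes should shorten the lifetime relative to vehicle, confirming force dependence. Fit any fast component, probably autofluorescence, from the whole field, fix its lifetime for each nucleus and report only the slower one. Refocus carefully each time, since a different plane can mimic a change.

If the lobes slip, try Cell-Tak or image the cells spreading from their edges. Plating dissociated cells from one lung gives you a useful backup, as they'll feel the stretch much more directly.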